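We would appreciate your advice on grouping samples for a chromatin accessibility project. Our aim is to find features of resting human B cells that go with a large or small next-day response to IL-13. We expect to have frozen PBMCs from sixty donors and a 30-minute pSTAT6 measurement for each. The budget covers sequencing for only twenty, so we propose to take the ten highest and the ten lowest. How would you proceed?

Verify the groups before paying for sequencing, because every chromatin comparison will depend on them. High pSTAT6 occasionally comes from a donor whose cells then fail to induce CD23. Such a person would enter your high group with a weak later response and blur the contrast. Support for this in primary cells is still slight, but you can check it directly.

For all sixty donors, culture negatively selected B cells in medium alone and with 20 ng/mL IL-13. Take the pSTAT6 aliquot at 30 minutes, then stain the remaining cells for viability, CD19 and CD23 after one day. Within the live B-cell gate, calculate the treated minus the untreated CD23-positive percentage. Both values must come from that second day, as fresh-cell CD23 varies greatly and is quickly lost without stimulation.

Plot this difference against pSTAT6, and retest discordant donors to see whether the result holds in viable cells. Describe the groups as responses in this assay, since CD23 induction isn't established as a stable donor trait.

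If the readouts agree, sequence your proposed twenty. If they reproducibly differ, choose both groups by CD23 induction.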